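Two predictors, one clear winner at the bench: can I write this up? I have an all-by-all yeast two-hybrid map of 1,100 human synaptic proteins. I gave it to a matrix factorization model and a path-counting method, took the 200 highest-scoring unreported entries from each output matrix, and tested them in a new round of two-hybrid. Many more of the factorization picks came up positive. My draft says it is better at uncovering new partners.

Check how many entries on each list pair a protein with itself. Self-interactions are far denser than other interactions, and some methods favor them while others ignore them. Since genuine homodimers pass a new assay, your result could reflect that preference alone.

Separate the bench results into self-pairs and pairs of different proteins. For each model and type, give the counts and positives/(positives + negatives) with a confidence interval. Keep autoactivators and failed tests out of that fraction and list them.

Next, using a held-out split, mask the diagonal and training pairs for both methods, drop self-interactions from the held-out positives, and select 200 afresh. Recompute precision and precision-recall area, and compare with ranking by the product of training degrees. Judge self-pair predictions separately, against random and degree-ranked self-pairs.

Your sentence stands if the advantage persists between different proteins. If factorization sent few such pairs to the bench, its partner finding is still untested, so assay its reranked list with positive and random reference pairs.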